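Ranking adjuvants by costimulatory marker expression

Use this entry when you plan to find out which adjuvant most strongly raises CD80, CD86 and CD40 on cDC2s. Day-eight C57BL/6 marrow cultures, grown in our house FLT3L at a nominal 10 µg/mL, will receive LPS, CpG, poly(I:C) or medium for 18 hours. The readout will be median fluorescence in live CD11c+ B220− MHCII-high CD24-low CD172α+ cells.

Comparing whole-gate medians, as is customary, confounds activation with changing composition. Roughly half of the untreated gate can be CD115+ CX3CR1+ precursors, which ingest antigen avidly but prime poorly, and all three adjuvants sharply reduce them.

1. Stain every condition for CD115 and CX3CR1, because high MHCII does not exclude precursors.
2. Run fluorescence-minus-one controls to place both boundaries.
3. Report subset frequencies for each treatment, so that population shifts are visible.
4. Rank adjuvants by CD80, CD86 and CD40 within CD115− CX3CR1− cells, so that you compare cDC2s with cDC2s.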